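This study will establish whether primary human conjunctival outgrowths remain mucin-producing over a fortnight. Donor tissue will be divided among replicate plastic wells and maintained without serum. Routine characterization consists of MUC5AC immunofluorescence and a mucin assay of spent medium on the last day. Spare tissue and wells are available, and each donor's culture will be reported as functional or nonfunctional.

Both routine readouts come from the final day, and both could be satisfied by mucin made inside the donor. Staining and release can outlast the transcript, so classification will rest on a time course.

We will bank dispase-isolated epithelium on day 0 and collect sister outgrowths, excluding explants, on days 7 and 14.

The primary outcome will be MUC5AC mRNA relative to day 0, calculated as 2^−ΔΔCq using several stable reference genes and efficiencies near 100%. Nondetection will require successful amplification of the references and the fresh sample's target.

We will also quantify MUC5AC at roughly 500 kDa and above per microgram on reducing blots. Stored and released mucin will be measured separately by UEA-1 assay, per total cell protein, over matched collection periods.

A functional culture must retain quantifiable message and clear full-size protein, with all four outcomes sustained from day 7 to day 14. Stained cultures lacking message will be classed as nonfunctional. As no thresholds are validated, replicate variation will define acceptable declines and pilot donors will define minimum levels.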